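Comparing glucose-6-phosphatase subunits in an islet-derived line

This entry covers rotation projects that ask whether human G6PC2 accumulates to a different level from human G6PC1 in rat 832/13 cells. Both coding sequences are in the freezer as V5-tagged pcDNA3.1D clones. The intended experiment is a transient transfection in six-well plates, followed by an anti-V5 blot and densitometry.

1. Subclone both coding sequences into pJPA5 before you begin. From pcDNA3.1D, G6PC2 accumulates much less than G6PC1 in these cells. Changing to pJPA5 lifts G6PC2 a great deal and G6PC1 a little, bringing them to about the same level. The freezer clones alone would make a construct-dependent gap look like a property of G6PC2.

2. Carry each V5 tag over unchanged, because altering it could affect both detection and accumulation.

3. Transfect the pJPA5 pair side by side, with the pcDNA3.1D pair in neighboring wells if your figure is to show the vector's contribution. Use at least two preparations of each plasmid so that one poor batch cannot decide the result.

4. Blot a dilution series of every lysate, since saturated or barely visible bands distort ratios. Normalize to loading and divide G6PC2 by G6PC1 within each vector.

5. Name the vector beside every ratio, because the ratio depends on it. Describe the pcDNA3.1D shortfall as vector-dependent, and use the pJPA5 clones for the rest of the project.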